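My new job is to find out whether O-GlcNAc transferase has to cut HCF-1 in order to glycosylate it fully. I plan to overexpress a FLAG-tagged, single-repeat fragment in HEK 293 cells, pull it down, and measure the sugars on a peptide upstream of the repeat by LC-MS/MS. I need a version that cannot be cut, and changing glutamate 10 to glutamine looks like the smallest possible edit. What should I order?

That edit would fool me. It lowers upstream glycosylation, probably by trapping the enzyme, whereas merely losing cleavage changes little. I need to stop the enzyme docking on the repeat, so I will keep glutamate 10 and change threonines 17, 19, 21 and 22 to alanine. Deleting the entire recognition sequence will provide confirmation. I will express both at wild-type levels, verify that neither is cut, and compare each glycoform's share of the peptide's total signal with wild type. I am ordering the docking mutant and the deletion.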